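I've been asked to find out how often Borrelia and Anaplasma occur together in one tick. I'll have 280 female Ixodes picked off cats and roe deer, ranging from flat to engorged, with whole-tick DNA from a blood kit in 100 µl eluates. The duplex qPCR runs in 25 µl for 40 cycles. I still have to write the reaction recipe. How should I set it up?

I'll be putting extract of a whole animal into a sensitive enzyme reaction. Other substances come through purification with the DNA, so a bigger helping can give less signal. Cat faeces do this: kit extracts can retain inhibitors that hide intestinal parasites from PCR.

My equivalent is something unidentified in ticks that have attached to a host, flat ones included. It can abolish amplification in some extracts while leaving others with normal Cq values. Worse for me, it can silence one target and spare the other. I would score double infections as single ones and undercount them.

I'll start at 2 µl per reaction, in duplicate. Since laboratories differ on this, I'll test my own chemistry with 40–50 negative extracts covering both hosts and all feeding stages. Each gets run at 2, 5 and 10 µl with both targets spiked in, alongside a spike-only control. I'll tally failures separately by target and use only a volume where neither ever fails.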